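Reading quickly, I'd call a drug useless if narcoleptic mice had no fewer attacks of immobility on it than on vehicle. Yet fitting a brainstem cannula and infusing vehicle can nearly stop the attacks, possibly through stress. There is hardly anything left to suppress.

Artificial saliva causes trouble in the upward direction. Used to carry extracts onto sheets of oral cells, it can raise the inflammatory messenger IL-8 by itself, for unknown reasons, while viability stays normal. In both cases, the comparator has already done some of what the treatment was meant to do.

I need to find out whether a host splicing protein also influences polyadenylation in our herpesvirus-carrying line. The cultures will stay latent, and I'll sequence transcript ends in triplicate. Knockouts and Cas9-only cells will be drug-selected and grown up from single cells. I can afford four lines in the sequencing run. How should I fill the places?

Selection and cloning are interventions too, so they might use up part of my contrast. They are my cannula, and normal growth would reassure me no more than viability does with saliva. A control low in the protein would be a partial knockdown, and I would underestimate how many sites depend on it. I can't dilute a clone's history as I could saliva, so I must choose among clones.

The particular warning, from one line and still unexplained, is that Cas9 controls can keep a band and essential activity with far less protein than the parent. I'll first quantify several against stepwise dilutions of parental lysate on a single blot. The places will go to the parent, a control near its level, and two knockouts. If no control qualifies, its place goes to a knockout with the protein restored to the parental amount.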